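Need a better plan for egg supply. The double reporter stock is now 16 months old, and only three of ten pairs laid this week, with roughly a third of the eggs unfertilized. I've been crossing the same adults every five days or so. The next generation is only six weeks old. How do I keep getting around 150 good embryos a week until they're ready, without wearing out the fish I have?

My best bet is to rest the fish longer and rotate them, since every five days is hard on 16-month-olds. I'll give them two weeks off, then alternate two groups weekly. At two-thirds fertilization, 150 good embryos means about 250 eggs, or two or three decent clutches, and more if only some inherit both reporters. Five old pairs a week probably won't manage that alone.

So I'll borrow wild types aged 4 to 10 months and outcross, which turns each group into ten crosses. Reporter males with young females should be the most productive. The catch is genotype: double homozygotes give all double positives, but unlinked double heterozygotes give only a quarter. If I need incrosses, I'll use two females per proven male and plan smaller experiments.

I'll add daily brine shrimp, set up overnight with dividers, and pull them at lights-on in shallow, sloped tanks. Logging each cross will show who to retire: males with repeatedly poor fertilization, and females that fail three rested attempts. Between crosses, mixed housing helps keep females from becoming egg-bound.

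The juveniles could breed in another six to eight weeks if I thin them to about five per liter and feed three times daily. Meanwhile, I'll ask the facility to freeze sperm from the best males, which protects the line and allows IVF if spawning stops.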